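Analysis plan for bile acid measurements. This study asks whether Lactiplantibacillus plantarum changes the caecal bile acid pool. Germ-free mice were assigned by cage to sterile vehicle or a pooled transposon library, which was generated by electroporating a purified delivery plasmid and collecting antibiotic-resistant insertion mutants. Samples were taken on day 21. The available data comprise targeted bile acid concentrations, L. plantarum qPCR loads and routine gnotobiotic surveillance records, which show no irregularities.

Differences between the arms will be attributed to colonisation with the L. plantarum library. We considered whether its construction could have introduced a second species. That risk arises with conjugated libraries, whose live E. coli donor may outlast selection, establish itself in germ-free animals and alter metabolites while escaping recipient-specific qPCR. Those designs call for donor testing of both the dose and the animals. Because our plasmid was delivered as purified DNA, that route does not exist, and no donor assays are planned.

The primary outcome will be the log ratio of unconjugated to conjugated bile acids. We will fit a linear mixed model with treatment as a fixed effect and cage as a random effect, and report the fold change with its 95% confidence interval. Individual bile acids will be secondary outcomes, with Benjamini-Hochberg correction for multiple testing. Colonisation will be documented by the existing qPCR, and gnotobiotic status by the surveillance records. The methods section will state how the plasmid was delivered.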